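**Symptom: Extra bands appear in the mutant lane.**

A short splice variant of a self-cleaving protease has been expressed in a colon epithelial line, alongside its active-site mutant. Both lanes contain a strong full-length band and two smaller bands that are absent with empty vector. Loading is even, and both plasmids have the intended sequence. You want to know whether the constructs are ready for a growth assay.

Most people would remake the mutant, but similar lanes do not show that it failed. The mutation removes only self-cleavage. Cellular proteases may still cut the protein, and this variant may autolyze more slowly than the canonical form.

Lyse fresh samples directly in denaturing buffer to exclude breakdown during extraction. For each lane, divide fragment signal by fragment plus full-length signal. Matching fractions point to other proteases, while a partial drop in the mutant suggests both routes. Test activity on a substrate, since similarly fragmented proteins can affect growth very differently.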